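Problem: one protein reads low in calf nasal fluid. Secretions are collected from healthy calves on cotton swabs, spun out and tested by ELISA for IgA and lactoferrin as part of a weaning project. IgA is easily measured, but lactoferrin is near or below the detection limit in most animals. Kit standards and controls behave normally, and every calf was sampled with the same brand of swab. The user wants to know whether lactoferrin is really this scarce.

Compare swabbed fluid with a portion of the same fluid that has never touched a swab. Aspirate secretions from several calves and divide each sample into equal aliquots, such as 300 µL. Put them in centrifugal filters containing comparable amounts of cotton or alternative absorbents, leaving one filter without any. Spin them identically and assay both proteins, with matched aliquots on one plate. Using the standard curves, calculate percentage recovery as 100 × absorbent concentration / control concentration.

Absorbents can retain one protein while releasing another, so good IgA readings do not clear the swab. Kit controls never touch it, and sticking to one brand merely repeats any loss.

If lactoferrin is much higher in the control, switch to a material that recovers it well from both weak and strong samples. Keep cotton for IgA only if it passes too, and process different materials separately. Recollect samples that fell below detection. If the control is equally low, look to assay sensitivity or true scarcity. Material preferences transfer poorly enough to warrant retesting whenever the protein, species or brand changes.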